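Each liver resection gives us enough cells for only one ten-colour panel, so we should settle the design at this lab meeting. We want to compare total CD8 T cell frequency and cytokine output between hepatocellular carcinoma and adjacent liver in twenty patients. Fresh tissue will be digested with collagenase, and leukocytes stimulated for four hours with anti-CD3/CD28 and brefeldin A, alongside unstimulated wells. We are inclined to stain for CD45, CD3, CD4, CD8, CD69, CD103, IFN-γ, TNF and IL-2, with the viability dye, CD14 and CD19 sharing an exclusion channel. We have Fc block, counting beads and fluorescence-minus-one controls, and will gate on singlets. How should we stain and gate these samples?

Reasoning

Cell numbers should be workable if you recover a few thousand CD8 cells per well. With 2,000 events, a 10% cytokine response has a counting error of about 0.7 percentage points, well below the usual variation between patients. Anti-CD3 stimulation will dim surface CD3, but you can take frequencies from the unstimulated wells and include CD3 in the intracellular stain you are already doing.

The exclusion channel needs more thought, because it assumes that nothing you want carries CD14 or CD19. That is reasonable for CD19. However, human liver contains resident CD8 T cells that acquire CD14 from myeloid cells, and these respond particularly strongly to T cell receptor stimulation. Their share varies between donors, and labs disagree on how common they are, but suppose they make up 10% of CD8 cells, with 60% producing a cytokine against 15% of the rest. They would supply 6 of every 19.5 responders, so you would discard a tenth of the population and nearly a third of its responding cells.

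That loss need not cancel between paired samples, since tumour and adjacent liver have different myeloid surroundings. If the tumour had few such cells and a 15% response, a real difference of 19.5% against 15% would vanish. Fc block would not help, because the CD14 is really there, and once it shares a detector with the viability dye you cannot reliably distinguish these cells from dead ones afterwards.

Separating CD14 costs one colour, and CD69 is the easiest to spare. Stimulation induces it within hours while brefeldin A hinders its export, making it ambiguous as either a residence or an activation marker.

My recommendation for the meeting is to drop CD69 and give CD14 that channel, leaving only viability and CD19 in the exclusion channel. Gate singlets, live CD19-negative CD45-positive cells, then CD3-positive, CD8-positive, CD4-negative cells regardless of CD14, checking scatter and pulse width on the CD14-positive events to exclude monocyte conjugates. I am confident the risk is real, though unsure of its size in your patients.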